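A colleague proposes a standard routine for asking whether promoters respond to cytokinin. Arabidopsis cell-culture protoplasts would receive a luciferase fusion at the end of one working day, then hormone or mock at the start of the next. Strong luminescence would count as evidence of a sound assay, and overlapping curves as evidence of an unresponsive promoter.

The routine risks false negatives, because strong light does not show that induction is still detectable. Overnight resting brightens ARR5p::LUCm3 while taking away most of its response against background. This is known from PEG-transfected protoplasts of one dark-grown culture, and it warrants checking with other promoters and cultures.

The default should be a morning transfection, a 6-hour rest after washing, and then 200 µM D-luciferin. After an hour of baseline, wells should receive 1 µM trans-zeatin or mock and be read immediately for up to 10 hours. Responses should be expressed as both the quotient and the difference of treated and mock curve areas. A positive control with a type-B response regulator is also needed, at equal total DNA, because the reporter alone responds weakly.

Before accepting a negative or adopting next-day readings for a new promoter, the colleague should compare 6-hour, 8-hour and overnight portions of one batch at identical settings, weighing both measures against replicate variation.

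I recommend approving the routine once it is rewritten for same-day measurement.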